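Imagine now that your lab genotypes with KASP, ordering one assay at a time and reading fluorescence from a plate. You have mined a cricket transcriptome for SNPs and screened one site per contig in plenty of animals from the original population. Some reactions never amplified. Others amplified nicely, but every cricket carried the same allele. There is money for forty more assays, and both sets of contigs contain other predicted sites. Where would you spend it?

Spend it on the contigs that never amplified, and move the primers. An intron or primer mismatch spoils one location, so those contigs remain about as promising as fresh ones. Nice amplification is tempting, but finding just one allele calls the underlying reads into question, and those reads may support your next site too. Changing the instrument cannot fix that. Where retried failures give you three markers, expect about two from equally many monomorphic retries. That ratio is only loosely established, so record markers per assay for each kind you order.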